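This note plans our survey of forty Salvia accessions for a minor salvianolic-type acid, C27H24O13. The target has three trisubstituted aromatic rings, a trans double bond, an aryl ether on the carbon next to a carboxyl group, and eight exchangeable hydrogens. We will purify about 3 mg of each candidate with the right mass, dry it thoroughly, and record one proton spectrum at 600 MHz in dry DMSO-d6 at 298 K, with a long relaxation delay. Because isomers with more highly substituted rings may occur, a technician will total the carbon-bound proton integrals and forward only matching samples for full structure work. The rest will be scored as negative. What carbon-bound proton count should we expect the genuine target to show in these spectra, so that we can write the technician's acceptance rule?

What does the formula require? It gives 24 − 8 = 16 carbon-bound hydrogens. The rings supply 3 × 3 = 9 and the double bond two, leaving 16 − 9 − 2 = 5 aliphatic hydrogens, consistent with a methylene and three oxygenated methines.

Could saturation or exchange remove any? The long delay deals with saturation, and dry DMSO-d6 offers no readily exchangeable deuterium to replace the hydrogen beside the carboxyl group. Three milligrams is ample at 600 MHz, and drying limits water overlap near the methylene.

Could the total read high? Yes, because hydroxyl protons remain visible in dry DMSO. Phenolic and acid signals should lie mostly downfield, but an alcohol proton could fall among the methines and give 16 + 1 = 17.

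Could it read low? This is a crowded, flexible molecule with many hydrogen-bonding groups in a viscous solvent. Slow conformational exchange around the aryl ether could broaden nearby signals at 298 K, as could trace paramagnetic metals bound by its catechol and carboxyl groups. Broad signals are easily lost in the baseline, and neither drying nor a long delay prevents that. I can only infer this risk, but it would mimic a more substituted isomer and could reject the target in every accession.

Would sixteen prove identity? No, since isomers can share that total. However, full structure work catches false positives, whereas your false negatives would be final.

So what rule would I write? I would use sixteen as the nominal count, scaled to a sharp trans-vinyl doublet as one proton, and forward totals from fifteen to seventeen. I am sure that the molecule contains sixteen, but only moderately sure that all will integrate under these conditions. As a precaution, I would hold other totals as unresolved until a structurally confirmed sample establishes the observed count, rerunning low samples warm or in methanol-d4 before calling any negative.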